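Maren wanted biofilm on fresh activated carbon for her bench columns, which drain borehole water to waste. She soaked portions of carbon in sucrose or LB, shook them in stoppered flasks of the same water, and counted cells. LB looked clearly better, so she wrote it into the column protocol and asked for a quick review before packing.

Her flasks received water once, whereas her columns receive it continuously. Flasks run out of nitrogen and phosphorus, favouring LB, but flow replenishes both while sucrose stays adsorbed. She should calculate each element's supply as concentration × flow × time ÷ dry carbon mass. If eight days bring roughly 1.2 mg nitrogen and 0.26 mg phosphorus per gram, she should load 24 mg sucrose per gram, which can give several times more biofilm. The peak, near day eight, is temporary. Evidence comes from one groundwater, so small flowing columns are a sensible check.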